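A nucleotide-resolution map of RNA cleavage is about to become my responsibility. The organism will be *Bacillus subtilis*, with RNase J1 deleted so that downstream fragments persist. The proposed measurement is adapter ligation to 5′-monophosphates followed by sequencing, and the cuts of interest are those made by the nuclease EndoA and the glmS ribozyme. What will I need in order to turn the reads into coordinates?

Above all, I must locate the cuts with a method that sees their original ends. I'll use Rend-seq, or end-enriched RNA sequencing, with 25 seconds of fragmentation and 15–45-nucleotide fragments. Its cDNA circularization captures the 5′-hydroxyl ends that both kinds of cut leave.

Ligation cannot capture those. In this mutant, it gives essentially nothing at the first nucleotide after the cut and a clear peak at the third. Taking that at face value would get both the position and the end chemistry wrong. Subtracting two everywhere won't do either, since one EndoA cut can also yield peaks displaced by four or more, depending on the downstream bases.

Rend-seq can show the displaced ends as well, so I need the other side of each break. I'll map upstream 3′ ends by Rend-seq, with T4 polynucleotide kinase dephosphorylation, in cells lacking PNPase, RNase R, RNase PH and YhaM. Those ends stay at the cut. Both mutants show EndoA cleavage unseen in wild type, so I'll label the map by strain and enter the bonds where the ends adjoin.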